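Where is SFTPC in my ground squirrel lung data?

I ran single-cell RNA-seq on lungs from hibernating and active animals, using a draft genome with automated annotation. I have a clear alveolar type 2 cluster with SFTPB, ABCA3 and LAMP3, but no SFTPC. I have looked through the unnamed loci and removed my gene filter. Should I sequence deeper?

Before paying for more reads, check whether the counts carry another gene's name, which your searches would miss. Horse tryptase, for instance, appears to be annotated as RET. Sort your type 2 markers by fold change and pick out biologically implausible names near the top. Then, most importantly, translate those genes from your reference and align them with the human SFTPC precursor, which has roughly 200 residues. I cannot say that your annotation has this fault, so relabel a row only if its protein matches convincingly and its expression follows ABCA3 and LAMP3.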